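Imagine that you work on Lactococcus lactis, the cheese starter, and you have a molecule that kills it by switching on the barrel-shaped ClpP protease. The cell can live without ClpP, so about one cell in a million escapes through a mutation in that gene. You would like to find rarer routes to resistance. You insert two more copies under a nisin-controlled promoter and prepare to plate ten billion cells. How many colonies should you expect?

It is tempting to cube one in a million and answer none. You should prepare for ten thousand, just as with one copy.

Why? All three genes feed one pool of subunits. An unremarkable missense change can leave a subunit able to enter a ring but unable to complete the barrel. It then ties up its healthy partners, and your molecule has little left to activate.

Now ask which gene fills that pool. If the drug induces the native promoter, your additions may contribute very little just when you need them. So blot for ClpP in the parent and the new strain under four conditions: nothing, nisin, drug, and both. Judge dosage from the drug-treated lanes. Expect strong resistance when the main supplier mutates, and modest resistance when a minor one does.

This picture rests on limited work in another species, so test it. Plate ten million to a hundred million cells from several independent cultures of each strain, and sequence every copy and promoter in some survivors. If the frequency has not fallen, rethink the strain.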